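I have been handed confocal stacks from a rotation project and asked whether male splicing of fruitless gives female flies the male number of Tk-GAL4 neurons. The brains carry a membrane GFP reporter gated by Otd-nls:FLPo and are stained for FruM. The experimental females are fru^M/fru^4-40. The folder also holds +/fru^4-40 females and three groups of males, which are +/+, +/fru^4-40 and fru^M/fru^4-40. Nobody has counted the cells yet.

Most people would treat the fru^M females as transformed and compare their counts directly with those of males. That would mislead me if they were fru^M/+, because one fru^M copy specifies these neurons incompletely over a wild-type allele. I would also hesitate if labeling relied on the hypomorphic fru^FLP. But these females carry fru^M over the deficiency, and the recombinase lies outside fru, so the direct comparison is sound. I will count cells per hemibrain, including faint ones, and compare the genotypes by ANOVA with Tukey's test.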